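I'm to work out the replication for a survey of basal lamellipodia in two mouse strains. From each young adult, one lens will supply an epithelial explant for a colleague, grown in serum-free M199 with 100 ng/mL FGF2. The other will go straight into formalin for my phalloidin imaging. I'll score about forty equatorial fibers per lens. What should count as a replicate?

A differentiation dose and a protrusion count in one protocol make me stop, since a medium that suppresses the measured feature can flatten real differences. Cultured whole lenses need only about 1 ng/mL FGF2, and even 5–25 ng/mL reduces protrusions further and tightens tip packing. Extra replicates wouldn't repair that.

But the effect requires living fibers to be exposed to the medium. Mine are fixed at dissection, and only my colleague's explants receive FGF2, so the dose has no bearing on my counts.

The ordinary design will do. I'll code the images, align them at the fulcrum and score the same zone in each. Fibers within a lens aren't independent, so I'll average them and compare strains with the mouse as the replicate.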